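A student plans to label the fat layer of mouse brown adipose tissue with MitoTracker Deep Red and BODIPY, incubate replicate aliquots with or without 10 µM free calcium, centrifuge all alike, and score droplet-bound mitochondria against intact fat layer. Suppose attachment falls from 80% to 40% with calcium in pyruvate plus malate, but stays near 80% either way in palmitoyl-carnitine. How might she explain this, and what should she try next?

Calcium enters the mitochondrial matrix through the uniporter, driven by membrane potential, so the fuel could affect either how much calcium gets in or what happens afterwards. Since all aliquots are spun alike and both calcium-free samples stay near 80%, handling alone is a poor explanation.

The main alternative to a specific protective effect is that palmitoyl-carnitine leaves the mitochondria less able to take up calcium. Its oxidation needs a supply of oxaloacetate, so it may be a poor fuel without malate, and any fatty acid released can activate UCP1. In brown fat, either could lower the potential enough to matter. Direct calcium binding is much less plausible, since palmitoyl-carnitine is a zwitterion and a poor chelator.

She should also consider whether calcium merely dims the MitoTracker, making attached mitochondria invisible. About half the scored signal would have to vanish, which is unlikely for a preloaded dye that is fairly well retained. Finding more mitochondrial protein below the fat layer would confirm real release.

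Her best working explanation is that matrix calcium promotes detachment, perhaps through swelling or a shape change, and that palmitoyl-carnitine prevents either the uptake or the response. Next she should measure calcium uptake and membrane potential in both fuels, with malate, GDP and fatty-acid-free albumin matched, and try both fuels together. Ru360 should block detachment in pyruvate plus malate if entry is required, and cyclosporin A will test for permeability transition. If palmitoyl-carnitine still preserves attachment at equal calcium uptake, she has good evidence that it acts downstream, on the swelling or the tether.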